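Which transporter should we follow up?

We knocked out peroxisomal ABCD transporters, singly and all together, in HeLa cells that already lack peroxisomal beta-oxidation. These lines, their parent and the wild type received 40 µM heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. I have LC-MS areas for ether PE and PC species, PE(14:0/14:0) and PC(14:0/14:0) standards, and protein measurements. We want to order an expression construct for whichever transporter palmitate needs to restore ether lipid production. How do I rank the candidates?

Best answer: Rank them by how much ether PE rescue each knockout loses, and keep ether PC out of the score.

In HeLa cells without peroxisomal beta-oxidation, palmitate brings labeled ether PE almost back to normal but leaves ether PC unchanged. Judged by PC, even your parent line would look unrescued, leaving nothing for a transporter knockout to abolish. A PE plus PC total dilutes the fold recovery. It also lowers your reference, because palmitate markedly reduces wild-type ether PC labeling.

1. Take PE(O-39:7) as the primary marker and PC(O-37:4) as a separate, secondary one. Confirm that both are abundant and grow with labeling time. If either fails, choose among O-37:4, O-37:5, O-39:6 and O-39:7 in that class. Exclude odd-chain diacyl lipids, which need no peroxisomes.
2. For each sample, calculate (marker area / class standard area) × standard amount / mg protein, in arbitrary units.
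3. Subtract the value without heptadecanol for the same line and palmitate condition.
4. Compare each line's corrected PE value with and without palmitate. Then set its supplemented level against both untreated and supplemented wild type.
5. Check that the parent recovers, that the line lacking all the transporters does not, and that other labeled ether PE species agree. An AGPS or PEX1 knockout, if available, should give almost no synthesis.
6. Inspect PC on its own. If palmitoyl diacyl PC rises as other PC species fall, suspect altered PC composition before inhibition.
7. Order the construct for the transporter whose loss most reproducibly weakens the PE rise. If only the combined knockout loses rescue, the transporters probably overlap in function.

The assay reports net incorporation, so it tests transport only indirectly. Evidence for the class difference is also limited to HeLa cells at one dose and time, so confirm it in your parent line before ranking.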